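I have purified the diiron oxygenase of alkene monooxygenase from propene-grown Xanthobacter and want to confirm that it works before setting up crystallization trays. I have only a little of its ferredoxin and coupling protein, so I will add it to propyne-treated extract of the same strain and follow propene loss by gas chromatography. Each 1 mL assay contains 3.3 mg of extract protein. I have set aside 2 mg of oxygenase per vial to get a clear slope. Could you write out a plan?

Your 2 mg comes to about 0.6 mg per mg of extract protein, and that extract is the only source of partners in the vial. Surplus oxygenase probably ties up scarce partners, especially coupling protein, so fewer complete complexes form. The total rate can fall until good enzyme looks dead.

1. Start with oxygenase mass = 0.1 × extract protein mass, or 0.33 mg per vial. Also test 0.08, 0.17 and 0.66 mg, keeping the extract constant. This matters most, because even 2.5 times the starting dose can fail.
2. Before adding enzyme, treat the extract for 15 minutes with 1% headspace propyne, 5 mM NADH and 5 mM DTT at pH 7. Then exchange the headspace.
3. Include treated extract alone, mock-treated extract and a buffer blank. Add 0.66 mg of oxygenase to a second mock-treated vial, where a drop in rate would show that the preparation inhibits.
4. Add about 200 ppmv propene, equilibrate at 30 °C and start with NADH. Sample every 3 minutes for 15 minutes.
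5. Calculate apparent specific activity as (rate with oxygenase − rate of treated extract alone) / mg of oxygenase. Use only doses where the rate rises proportionally, and report the extract concentration, since the value depends on partner supply.
6. If nothing restores activity, go lower, or add your ferredoxin and coupling protein equimolar with the oxygenase. Keep the extract as the reductase source, because a substitute may reduce ferredoxin without supporting turnover.
7. If that also fails, check for two irons per αβγ unit and for the small γ subunit on a gel.

The starting ratio rests on limited experience with isoprene monooxygenase, and the explanation is unproven. Your own dose series will show where the useful range lies for Xanthobacter.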